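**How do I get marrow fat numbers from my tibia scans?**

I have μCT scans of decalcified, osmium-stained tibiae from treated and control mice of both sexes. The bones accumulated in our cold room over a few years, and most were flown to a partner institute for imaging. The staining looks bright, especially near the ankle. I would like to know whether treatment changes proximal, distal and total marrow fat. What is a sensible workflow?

**Best answer**

First establish that each bone still contains its marrow. In long-stored, flown tibiae, the proximal cortex can rupture and let marrow escape. Simple thresholding then reports a lean bone, lowering proximal and total fat enough to hide a strong effect. Distal fat is typically unchanged, so bright ankles cannot validate your samples. Dividing by marrow volume fails too, because the emptied cavity still counts.

1. Record each bone's storage time, transport and processing batch.
2. Blind to group, scroll through all cross-sections with the contrast set to reveal the faint cortex. Look especially for a split proximal wall with missing or escaping marrow. Narrow vascular canals and sparse staining alone do not qualify.
3. Label every bone intact or ruptured before interpolating contours, which can bridge gaps.
4. Define proximal as growth plate to tibia-fibula junction, and distal as below the junction. Apply one osmium threshold inside the cavity. Fat volume is voxel count × voxel volume, and fat percentage is 100 × fat volume / marrow volume.
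5. Tabulate ruptures by group, sex and handling. Uneven damage can also create false differences.
6. Compare ruptured with intact bones by region, within each sex and treatment. Expect lower proximal and total values but similar distal values.
7. **Base your primary proximal and total results on intact bones only.** Keep distal values from ruptured bones if that region is undamaged and the comparison agrees. Give sample sizes per region and show ruptured bones separately.
8. If a group has no intact bones, report its proximal and total values as lower bounds. No correction factor is established, and a null result would be inconclusive.
9. Where possible, run Adipoq and Fabp4 qPCR on the opposite, unfixed tibia, remembering that expression need not track volume exactly.

The evidence is limited, and neither storage nor flying is a proven cause, so let your images decide. If every cortex is intact, analyse as usual. In future, process promptly and scan before shipping.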